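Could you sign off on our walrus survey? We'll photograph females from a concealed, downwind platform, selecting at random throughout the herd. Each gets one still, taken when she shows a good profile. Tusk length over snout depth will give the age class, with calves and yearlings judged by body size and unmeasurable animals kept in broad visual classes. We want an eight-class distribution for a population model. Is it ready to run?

Disturbance is the first thing most reviewers would query, but a hidden, downwind position deals with that.

My concern is that a measurement depends on someone judging alignment by eye, from one view. People are poor at spotting a slight rotation in depth, yet any such rotation takes something off the apparent length. The pictures pass inspection while the numbers run consistently low.

In your survey, the photographer will accept some tusks that lean toward or away from the platform. A lean of 25 degrees costs about 9%, so a ratio of 1.10 reads as 1.00, and a female in the 6–9 class is entered as 4–5. Your model would receive too few adults and could read the surplus of younger animals as good recruitment.

Change that step before you go. A single well-chosen profile still tends to underestimate age, and around a third of eight-class assignments can shift when another frame, as good or better, is measured. Record video or bursts for about 40 seconds on each side of the selection frame. Compare the views for every animal, however good the first appears, and use the one with the tusk nearest to perpendicular to the line of sight.

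Score a subsample on both the first acceptable frame and the best one. Report the fraction changed and the mean signed change for each initial class, with bootstrap intervals, and combine classes that are unstable. If you are restricted to single stills, give the model three classes, 0–2, 3–5 and 6+, where only about one assignment in twenty shifts. Tell the modellers that ages probably still run young, inflating the number of 3–5-year-olds per adult.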